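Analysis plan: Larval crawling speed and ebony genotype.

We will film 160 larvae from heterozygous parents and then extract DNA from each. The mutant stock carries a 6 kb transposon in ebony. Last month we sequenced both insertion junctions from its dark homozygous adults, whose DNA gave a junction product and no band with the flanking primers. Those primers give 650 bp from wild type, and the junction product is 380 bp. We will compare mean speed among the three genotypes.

Rejecting this assay merely because it targets an ebony insertion would waste a sound design. Trouble arises when primers rest on an annotation that the stock does not match. The exon 2 insertion listed for e^1 is such a target, because homozygotes can give a wild-type-sized product and be miscalled. Evidence on that allele is mixed, so users should test their own dark adults and, if necessary, adopt e^11 with its deletion of about 500 bp.

Here the junctions were sequenced in the stock being crossed, and its homozygotes lack the wild-type band. We will therefore use the usual three-primer assay.

Each reaction will contain both flanking primers and the transposon primer. We will score 650 bp alone as wild type, 380 bp alone as homozygous mutant, and both as heterozygous. Every plate will include the three known genotypes and a water control, and blank samples will be repeated. After checking that counts approach 1:2:1, we will compare speeds by analysis of variance, with filming day as a block.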